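About once a second, a chloride channel mutant called Y512A shuts a gate that is supposed to stay open. These closures get counted with those of a second, faster gate, making that gate seem less often open than it is.

Likewise, the K66A mutation is meant to hide the peptide-presenting protein HLA-A2 from T cells. Some still respond, probably because they are sensitive enough to detect a damaged target. In both cases, a process that has only been reduced is treated as abolished.

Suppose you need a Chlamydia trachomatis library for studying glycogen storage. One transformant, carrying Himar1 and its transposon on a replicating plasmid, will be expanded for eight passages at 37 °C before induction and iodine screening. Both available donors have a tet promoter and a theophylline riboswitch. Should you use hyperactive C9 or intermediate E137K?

Here you are trusting two switches, as those experiments trust a mutation, to give zero activity. Any escaping transposase can destroy donors or disrupt essential genes, and repeated growth magnifies the loss much as a T cell magnifies a weak signal. This is probably why C9 lines can disappear within about four to six passages, before you would induce. Unwanted channel closures can be edited from a record, but lost cells must be prevented by choosing the strongest enzyme the host can keep.

1. Use E137K with both switches. It survives passage and still transposes in Chlamydia.
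2. Grow it under selection beside empty vector for at least eight passages.
3. If it declines while transposon-only and transposase-only controls thrive, fall back on Q131R alone or wild type.
4. Pool independent inductions until unique insertion sites plateau at adequate sequencing depth.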